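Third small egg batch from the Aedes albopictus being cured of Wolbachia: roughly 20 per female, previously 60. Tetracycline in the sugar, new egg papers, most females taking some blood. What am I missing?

My best bet is the tetracycline itself, which impairs mitochondria and can put females off their sugar. Partial blood meals come next, since "some blood" may only make 20 eggs. If these are the same females each time, age will contribute too.

Compare about 20 treated and 20 untreated females, mated and a week old. Remove sugar overnight, keep only the fully engorged, and tube them individually on damp paper three days later. If counts recover, it was feeding or age. If only treated females lag, suspect the drug. Dissect a few poor layers, as retained mature eggs point to the new papers or failed mating.

Meanwhile, hatch everything you have. Use about 1 mg/ml tetracycline, fresh and shielded from light, halving it or skipping a generation if numbers keep falling. Once PCR confirms the cure, allow two untreated generations before judging fecundity.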